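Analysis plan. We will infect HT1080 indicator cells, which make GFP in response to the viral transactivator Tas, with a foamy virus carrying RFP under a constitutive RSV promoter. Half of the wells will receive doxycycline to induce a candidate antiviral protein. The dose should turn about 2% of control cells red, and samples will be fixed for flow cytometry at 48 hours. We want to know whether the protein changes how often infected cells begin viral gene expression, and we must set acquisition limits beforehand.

The natural first move is to budget for half of the red cells turning green. That could leave us fivefold short. Tas must start from a weak internal promoter, whereas RSV also drives RFP from silent or defective genomes. We will therefore assume that about a tenth turn green.

That figure rests on one construct, line and time point, so a low-multiplicity pilot will measure the red fraction, f, and the green share of red cells, p, in each arm.

For k double-positive events, we will acquire N = k/(f × p) cells. The relative standard error of p is about sqrt((1 − p)/k), so 400 events give roughly 5%. At f = 0.02 and p = 0.1, this requires 200,000 cells. If induction halved f and lowered p to 0.01, that arm would require four million.

We will report both RFP titer and p, because inhibition of the internal promoter may appear mainly in p. Red-only cells will not be called latent without evidence of reactivation.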